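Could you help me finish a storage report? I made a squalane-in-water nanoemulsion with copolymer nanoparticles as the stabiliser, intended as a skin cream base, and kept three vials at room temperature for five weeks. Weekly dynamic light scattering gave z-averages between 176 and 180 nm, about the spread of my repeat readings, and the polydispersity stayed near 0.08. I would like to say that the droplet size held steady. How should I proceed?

Go ahead with that conclusion. A flat z-average can mislead when a slightly water-soluble oil, such as n-dodecane, spends weeks diffusing from small droplets into large ones. Your oil is squalane, which is so insoluble that this ripening should be negligible at room temperature, and your steady polydispersity agrees. The ordinary analysis will therefore do. Plot each vial's z-average against time, show the repeatability as error bars, and list the polydispersities alongside. Then state that you detected no change in droplet size over five weeks at room temperature.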